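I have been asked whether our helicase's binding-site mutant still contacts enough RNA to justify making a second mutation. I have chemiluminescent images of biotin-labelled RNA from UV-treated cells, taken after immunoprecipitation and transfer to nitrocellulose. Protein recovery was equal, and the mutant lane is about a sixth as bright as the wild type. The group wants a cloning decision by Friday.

First I need a matched non-crosslinked lane beside each construct, on the same membrane. Some nitrocellulose retains non-crosslinked RNA at around a tenth of a normal crosslinked signal, sometimes a fifth or more, which could explain my entire mutant smear. The amount varies by product, and low RNA contamination is no guarantee. I will box identical regions at one unsaturated exposure, subtract local background, and subtract each control from its UV partner. Only the excess supports residual binding. Such background usually spares eCLIP enrichment profiles, but my decision rests directly on brightness.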